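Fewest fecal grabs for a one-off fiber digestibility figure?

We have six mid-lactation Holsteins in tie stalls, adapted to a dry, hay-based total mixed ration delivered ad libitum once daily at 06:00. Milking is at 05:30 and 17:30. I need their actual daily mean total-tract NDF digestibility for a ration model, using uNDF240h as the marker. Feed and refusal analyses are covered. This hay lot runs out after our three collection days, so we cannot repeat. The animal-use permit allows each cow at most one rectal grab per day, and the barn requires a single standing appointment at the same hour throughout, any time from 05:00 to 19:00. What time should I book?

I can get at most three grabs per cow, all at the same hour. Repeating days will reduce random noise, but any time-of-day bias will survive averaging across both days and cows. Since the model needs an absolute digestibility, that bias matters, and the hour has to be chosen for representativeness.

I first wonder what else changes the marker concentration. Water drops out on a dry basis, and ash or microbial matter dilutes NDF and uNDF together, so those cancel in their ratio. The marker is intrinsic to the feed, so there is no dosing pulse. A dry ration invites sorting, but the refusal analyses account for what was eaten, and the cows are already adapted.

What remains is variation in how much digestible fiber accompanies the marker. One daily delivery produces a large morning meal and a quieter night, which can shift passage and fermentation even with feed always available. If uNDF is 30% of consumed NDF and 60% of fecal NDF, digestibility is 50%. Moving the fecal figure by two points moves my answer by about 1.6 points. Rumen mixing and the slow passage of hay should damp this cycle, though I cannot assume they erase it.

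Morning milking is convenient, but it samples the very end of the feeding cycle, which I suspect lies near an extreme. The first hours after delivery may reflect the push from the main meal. As the cow eats and later ruminates, digesta move along in surges, so the marker's share of fecal fiber rises and falls over the day. If feeding time sits near one extreme, where would the other be? For a roughly even daily wave, it would be half a cycle later, around evening milking. The mean would be crossed on the way between them, which points to the middle of the day.

Transit lags keep me from deriving the direction or exact hour. Those had to be measured experimentally: calculated digestibility tends to be lowest in the first four hours after delivery, highest at about twelve, and near its mean at six to eight. That evidence is thin, though it fits my ration and housing. Comparing with a round-the-clock composite would test it, but my permit rules that out.

I'll book 14:00, eight hours after feeding, on all three days, taking one grab per cow and pooling equal dry weights within cow. This should approximate the daily mean, though I'll report the sampling hour because a small timing bias remains a risk.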